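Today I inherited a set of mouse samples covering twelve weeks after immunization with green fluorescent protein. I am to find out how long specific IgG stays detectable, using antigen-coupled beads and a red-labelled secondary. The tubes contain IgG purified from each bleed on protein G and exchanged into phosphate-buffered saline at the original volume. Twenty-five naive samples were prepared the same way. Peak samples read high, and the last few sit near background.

I will set my cutoff at the naive mean plus three standard deviations and run everything as supplied, at one dilution. Faint late readings would worry me in fresh serum, where complement can mask bound antibody and 30 minutes at 56°C may reveal it. Labs disagree on that benefit, so with serum I would check paired aliquots. These tubes hold purified IgG, however, and purification has removed the working complement system. Heating has no purpose here. I will report the last week above the cutoff and call later samples not detected.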